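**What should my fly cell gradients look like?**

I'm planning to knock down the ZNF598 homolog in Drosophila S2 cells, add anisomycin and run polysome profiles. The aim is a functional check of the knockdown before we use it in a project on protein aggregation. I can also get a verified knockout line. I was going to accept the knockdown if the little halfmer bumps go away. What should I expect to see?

Don't make their disappearance your pass mark. In human cells given anisomycin, halfmers can persist without ZNF598, and its loss can instead show as a weaker shift from polysomes into 60S and 80S. That makes it a risk for fly cells, where both the surviving halfmer signal and the 80S response might differ. You could end up discarding a good knockdown.

Let your knockout tell you what to expect. Pilot the dose and timing, then profile control and knockout cells, with and without anisomycin, in triplicate. Quantify polysomes, 80S and 60S, and record halfmers separately. Subtract each line's untreated value from its treated value for every signal.

Look for a smaller polysome fall and smaller 60S and 80S rises in the knockout, but don't demand a flat response. Drop 80S if it fails to distinguish the lines, and score halfmers only if the knockout shows that their change needs the protein. If nothing separates the controls, adjust dose and timing or use a poly(A) stalling reporter.

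Accept the knockdown if it reproducibly moves toward the knockout on the signals that do separate them.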